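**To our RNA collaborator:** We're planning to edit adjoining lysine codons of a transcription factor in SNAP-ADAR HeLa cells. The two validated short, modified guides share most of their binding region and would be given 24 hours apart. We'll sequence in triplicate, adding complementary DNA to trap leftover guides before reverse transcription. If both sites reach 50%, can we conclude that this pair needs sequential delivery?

**Reply:** Guide carryover could distort the readout, but your DNA trap addresses that.

What I'd question is crediting a precaution that is never omitted. Separating two users of one site will look successful even if they never clash, and they may not clash when each finishes quickly and leaves a lasting result.

Your edits would persist after the guides had gone. Two good yields would thus show only that the schedule works, and calling it necessary could burden every later experiment with an extra step.

Stabilized SNAP-ADAR guides probably bind only briefly, so overlapping ones needn't compete, though few have been examined. Make one mix of both your first condition, starting at 2 pmol each per 96-well. Compare it with each guide accompanied by a non-overlapping, enzyme-recruiting guide at equal total dose. Sequential delivery becomes worth testing only if editing drops specifically when your two guides are together.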